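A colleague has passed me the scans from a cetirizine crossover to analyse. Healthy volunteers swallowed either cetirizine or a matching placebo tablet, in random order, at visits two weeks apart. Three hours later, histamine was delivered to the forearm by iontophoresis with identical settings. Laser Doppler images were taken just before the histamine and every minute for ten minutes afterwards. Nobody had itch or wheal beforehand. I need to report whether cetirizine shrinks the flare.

The obvious first move is to compare each person's histamine flare on cetirizine with their flare on placebo. I should consider whether anything would make that misleading.

It can mislead when a pretreatment is injected into the test site. Even without itch or wheal, 100 µl of intradermal saline leaves some 3 cm² of flare, and 1 mg of furosemide approximately doubles it. That patch gets counted with the challenge response. The evidence is limited and differs among labs, so anyone injecting a pretreatment should check its size at unchallenged drug and saline sites.

These volunteers swallowed tablets. No needle, fluid or concentrated drug solution entered the skin beforehand, so there is no injection flare to separate out. The baseline image was taken after dosing and captures any general shift in resting perfusion. The iontophoresis current was the same at both visits and is simply part of the challenge. The ordinary paired comparison is right.

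1. I will calculate the baseline pixel mean and standard deviation for each site at each visit, and put the cutoff two standard deviations above the mean.
2. In every later image, I will count the connected pixels above that cutoff around the histamine site and multiply by the area of one pixel.
3. I will plot area against time and average over the ten minutes, choosing that summary before I look at the treatment labels.
4. I will subtract each volunteer's placebo value from their cetirizine value, and estimate the mean difference and its 95% confidence interval, allowing for visit order as in any crossover.
5. I will summarise any itch and wheal scores separately, since they need not follow blood flow.

If the interval lies below zero, I will report that oral cetirizine reduced histamine flare. I can go ahead with the scans I already have.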